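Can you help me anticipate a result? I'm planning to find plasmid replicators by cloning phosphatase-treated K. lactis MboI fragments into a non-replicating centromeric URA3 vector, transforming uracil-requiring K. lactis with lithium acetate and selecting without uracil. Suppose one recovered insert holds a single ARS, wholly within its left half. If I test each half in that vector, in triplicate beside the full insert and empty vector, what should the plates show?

The full insert and the left half should both give many Ura+ colonies in all three replicates, at broadly similar numbers per microgram of DNA. The right half should resemble the empty vector, with few or no colonies, apart from rare integrants or tiny abortive ones.

The centromere provides segregation, but the plasmid needs an ARS to be copied and keep supplying URA3 as cells divide. Only the full insert and left half carry one, so their transformants should also regrow when restreaked without uracil. Whether this ARS fires in its native chromosome has no bearing on these plates, which depend on its activity in the same vector that recovered it.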